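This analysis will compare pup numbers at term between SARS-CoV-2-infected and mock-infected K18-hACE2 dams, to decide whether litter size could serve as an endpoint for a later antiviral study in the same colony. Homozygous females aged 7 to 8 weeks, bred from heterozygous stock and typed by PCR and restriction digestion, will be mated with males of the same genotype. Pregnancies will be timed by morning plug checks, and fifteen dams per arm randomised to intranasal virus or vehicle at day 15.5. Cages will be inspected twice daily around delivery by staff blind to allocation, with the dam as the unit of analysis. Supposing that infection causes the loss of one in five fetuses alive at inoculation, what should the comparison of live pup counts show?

Let's follow a litter from conception to the count. We might worry that homozygosity for the transgene reduces fertility or fetal survival. Both arms share that genotype, however, and we randomise at day 15.5, after implantation and most spontaneous loss. A lower baseline would shrink the difference in pups but leave the proportional loss intact.

From inoculation, we have roughly three and a half to four days until delivery. A fetus that dies may be partly resorbed, stillborn or eaten, but in every case it is missing from the live count and cannot be replaced. Could maternal illness remove more pups before we see them? Severe disease in K18-hACE2 mice usually develops around five to seven days after inoculation, so most dams should deliver first. Twice-daily checks leave some room for unseen neonatal deaths, but probably too little to dominate the result.

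Finally, we compare means. Taking roughly seven pups per litter and a standard deviation of two, we lose 1.4 pups against a standard error of about 0.7 for the difference. That gives us only about even odds of statistical significance.

We should therefore expect about 20% fewer live pups in infected dams, roughly 5.6 versus 7. Litter size would reflect the loss, although a nonsignificant result with fifteen dams per arm would not exclude it. On these rough assumptions, an antiviral study would need 30 to 35 dams per arm to detect complete rescue with 80% power, and considerably more for partial rescue.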